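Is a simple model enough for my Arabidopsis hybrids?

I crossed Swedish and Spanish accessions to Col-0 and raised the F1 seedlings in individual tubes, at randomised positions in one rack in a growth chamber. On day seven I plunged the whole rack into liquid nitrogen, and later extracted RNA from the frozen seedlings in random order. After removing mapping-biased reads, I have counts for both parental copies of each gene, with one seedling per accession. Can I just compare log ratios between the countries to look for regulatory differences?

Yes, you can. The thing to ask about such data is whether the groups were harvested at different moments. When living plants are sampled one after another, two alleles may respond unequally to the passing time, so their ratio can change and mimic a population difference. That situation calls for interleaved harvesting and a term for order.

Your whole rack went into nitrogen at once, so every seedling stopped transcribing together and there is no harvest order to model. Randomised positions also keep chamber gradients from lining up systematically with country.

Go ahead and fit log2(accession count/Col-0 count) = country for each gene. Use precision weights, because ratios from few reads are noisier, and control the false discovery rate across genes. Make the usual checks that each read was counted once per gene, that each seedling's log ratios are roughly symmetric about zero, and that variation among seedlings exceeds counting noise.

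The resulting differences support cis-regulatory divergence in seedlings under your chamber conditions. They would not by themselves demonstrate local adaptation.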